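A few dozen injected bacteria can kill a fly. At such a dose, a mildly weakened mutant can look as lethal as its parent, probably because either overwhelms the insect. The weakness emerges at doses that some flies survive.

Similarly, honeybees trained on an odour blend may extend their tongues equally to every ingredient, probably because a strong smell triggers even a faint memory. Diluting the odours reveals which was learnt best. In both cases, an easy test lets unequal performers tie.

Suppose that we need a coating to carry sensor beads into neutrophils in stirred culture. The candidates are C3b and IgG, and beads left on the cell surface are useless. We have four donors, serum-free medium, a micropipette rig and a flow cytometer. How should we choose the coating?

Placing each bead against a cell would be another easy test, and generous help can lift a weak stimulus to full effect. Pipette contact corresponds to the overwhelming dose or strong smell, possibly because it is firm and prolonged. Held neutrophils readily engulf both coatings, although in suspension many bound C3b beads stay outside. We could therefore choose a coating that strands our sensors.

Keep the pipette for mechanics, and rank the coatings in suspension. Label beads with an Atto647 oligonucleotide, coat at matched densities below the uptake plateau, and shake ten per cell at 37°C for 10–25 minutes. Chill, split, and give one half 1 µM complementary quencher for ten minutes to darken external beads. Fix, run cytometry, and choose the coating whose cells retain the larger fraction of their mean fluorescence.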